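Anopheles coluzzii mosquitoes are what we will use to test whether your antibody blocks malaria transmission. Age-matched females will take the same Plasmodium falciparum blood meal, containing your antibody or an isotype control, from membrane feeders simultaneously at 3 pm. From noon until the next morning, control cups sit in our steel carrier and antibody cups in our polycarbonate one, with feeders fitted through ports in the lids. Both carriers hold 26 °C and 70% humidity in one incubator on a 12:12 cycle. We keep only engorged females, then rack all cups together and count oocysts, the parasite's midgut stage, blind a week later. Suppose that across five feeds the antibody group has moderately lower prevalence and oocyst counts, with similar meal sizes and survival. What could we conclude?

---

Lower prevalence and fewer oocysts are what a blocking antibody should produce, but does anything else follow the antibody into every feed? The carrier does. Every control mosquito spends the hours around infection in steel, and every antibody mosquito spends them in polycarbonate.

Could the materials act through temperature? Steel conducts heat much better, and early parasite development is sensitive to heat, but both carriers hold 26 °C and 70% humidity, so I can set that aside. Could one group simply swallow fewer gametocytes, or lose its most infected females? They share a blood meal, only engorged females are kept, and meal sizes and survival are similar. Neither explanation fits well.

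What about light? Steel is opaque, while polycarbonate is usually clear. With lids on and feeders filling the ports, the controls probably sit in near darkness from noon, while the antibody group sees the rest of the day and a normal dusk. Sharing an incubator would not equalize that. Would it matter biologically? Anopheles are nocturnal, and light affects their activity and the clock that regulates digestion and immune gene expression. The difference would begin three hours before feeding and span fertilization and much of ookinete development, when parasite numbers fall steeply. A modest change in midgut conditions then could alter oocyst counts without changing meal size or survival. I cannot predict its direction, so it could either imitate blocking or conceal some of it. Do five feeds and blind counting help? They limit chance and scoring bias, but the same carrier difference recurs each time, and racking the cups together afterward comes too late.

I would conclude only that infection was lower with the antibody and polycarbonate carrier combined. I am confident that the two are confounded, though unsure how large a lighting effect would be. Before crediting the antibody, I would repeat the feeds with antibody and control cups split evenly across both carriers, and look for the reduction within each.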